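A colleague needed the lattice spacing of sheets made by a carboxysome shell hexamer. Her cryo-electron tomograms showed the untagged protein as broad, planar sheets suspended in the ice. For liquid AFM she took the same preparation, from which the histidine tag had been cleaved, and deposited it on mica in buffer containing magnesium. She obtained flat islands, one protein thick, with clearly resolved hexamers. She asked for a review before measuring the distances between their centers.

Her preparation is suitable. Direct adhesion to mica can mislead when a sheet would otherwise bend, because it can pull the sheet flat. Imaging that shape calls for keeping a short cationic tag as a flexible tether. Her sheets, however, are already planar in suspension, so there is no curvature for the mica to conceal, and she needs only their packing. She should keep the untagged protein and the magnesium buffer, check the lateral calibration, and measure across several hexamers along each lattice direction, comparing upward and downward scans for drift.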